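A silicone sheet left in minced tissue comes out slightly heavier, because it has absorbed fat. Pollutants in that fat inflate the concentration attributed to the silicone. Uptake varies among organs, possibly with the type of fat, so one shared correction distorts comparisons.

A pellet spun from cell culture fluid can mislead too. Its content of the structural protein Gag is taken to measure non-infectious particles, yet mutants forming none can give plenty, probably as aggregates on membrane fragments. In each case, something collected alongside the target is counted as the target.

Exercise.

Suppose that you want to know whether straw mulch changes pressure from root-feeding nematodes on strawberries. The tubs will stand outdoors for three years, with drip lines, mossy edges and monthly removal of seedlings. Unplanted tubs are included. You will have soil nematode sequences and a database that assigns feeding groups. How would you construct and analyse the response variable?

Solution. A feeding group is defined more broadly than the question, and broad totals overcount whenever other members are present. "Plant feeders" corresponds to the whole extract or pellet, and nematodes feeding on moss to the fat or fragments. If mulch smothers moss, their decline might pass for protection of strawberries. This is a suspicion borrowed from soil fungi in grass pots, where the evidence is itself thin. There is also no equivalent of reweighing a sheet, so the contributors must be identified.

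Work taxon by taxon, since one feeder on an overlooked plant could supply most of the effect. Weeding leaves moss available, and absence from unplanted tubs could reflect different shade or moisture. Record moss cover, find the taxa contributing most to the mulch difference, and check what they eat. Fit the model with and without the dominant taxon and specialists on other hosts. Examine moss and roots separately where the host is doubtful, and propose crop protection only if plausible strawberry feeders decline.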